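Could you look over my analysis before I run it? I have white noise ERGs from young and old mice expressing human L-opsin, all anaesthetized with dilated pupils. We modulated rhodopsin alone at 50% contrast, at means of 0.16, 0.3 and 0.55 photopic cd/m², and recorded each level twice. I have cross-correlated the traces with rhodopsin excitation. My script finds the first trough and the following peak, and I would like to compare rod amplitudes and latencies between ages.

Go ahead with your script. In these mice, the rhodopsin response can become a nearly full-sized inverted cone response at about 2.5 to 10 cd/m², and such levels need separate reporting. Your brightest mean is 0.55 cd/m², within the normal rod range.

Measure the trough near 32 ms from the mean of the first 6 ms, and the peak near 60 ms from that trough. Time both from zero lag. Findings differ between laboratories, so confirm the shape as you plot, and put all three levels on your curves.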